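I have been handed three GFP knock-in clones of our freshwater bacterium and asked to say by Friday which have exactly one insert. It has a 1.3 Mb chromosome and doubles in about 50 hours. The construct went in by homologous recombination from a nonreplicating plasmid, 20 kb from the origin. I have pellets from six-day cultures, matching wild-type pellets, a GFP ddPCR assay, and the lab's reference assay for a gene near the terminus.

The droplets will count DNA from a mixture of finished and partly copied chromosomes. Every chromosome whose fork has passed GFP but has not reached the terminus contributes two inserts and one reference. For steady growth, one insertion gives 2^[(C/τ)(x_reference − x_insert)], with C the replication time, τ the doubling time, and x the fractional distance from origin to terminus.

My instinct is that such a small chromosome must be copied in minutes, which is nothing beside 50 hours. But that uses E. coli's fork speed, and I do not know this organism's. If copying takes 25 hours, a perfect clone reads about 1.4, and I would wrongly suspect retained plasmid. Nor can I assume that six-day cultures have finished replicating. Values of 1.3–1.7 are plausible, though the evidence across species is thin, so I need my own controls.

First, I will order an assay for a single-copy gene within about 10 kb of GFP, outside both homology arms and absent from the plasmid. This matters most, because the fork passes both loci at nearly the same time.

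Second, I will duplex it with GFP, calculate λ = −ln(negative droplets/total droplets) for each channel, and report λ_GFP/λ_neighbor.

Third, I will measure the native insertion site against that neighbor in replicate wild-type cultures of the same stage. I provisionally expect 1.0–1.2, with more scatter if my DNA yield is poor. Those replicates will set my acceptance range.

Fourth, I will measure neighbor/terminus in wild type and every clone to see the bias directly. Any GFP/terminus value gets divided by neighbor/terminus from its own extract, because one fixed factor may not suit every harvest.

I will call a clone single copy if GFP/neighbor is within baseline, its neighbor/terminus resembles wild type, and spanning PCR or sequencing confirms the locus. Anything reproducibly higher gets tested for backbone and additional insertions.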